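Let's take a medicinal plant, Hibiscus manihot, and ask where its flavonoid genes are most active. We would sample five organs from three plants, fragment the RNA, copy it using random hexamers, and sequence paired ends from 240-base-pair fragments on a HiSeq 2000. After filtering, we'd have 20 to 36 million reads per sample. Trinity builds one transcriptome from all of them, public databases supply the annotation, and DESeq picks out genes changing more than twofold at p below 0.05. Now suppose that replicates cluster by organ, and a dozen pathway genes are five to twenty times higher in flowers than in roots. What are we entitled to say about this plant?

If this result were wrong despite tidy clustering, where would I look? I'd start with the assembly, since Trinity can split one gene or merge related copies, and every replicate would inherit the error. Hexamer priming also favours some sequences. But I'm comparing each transcript with itself across organs, using one assembly and one protocol, so those biases largely cancel. They could muddle an individual paralogue, but are very unlikely to create five- to twentyfold differences in the same direction across a dozen genes.

Could normalisation do it? Flowers and roots have quite different RNA populations, but DESeq's median-based scaling resists a few dominant transcripts. I'd need a severalfold error across the transcriptome to erase this pattern, which is also unlikely.

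So I'd say that these putative flavonoid genes have substantially higher transcript levels in flowers than in roots at the sampled stage, and I'd expect qPCR to confirm the direction, if not the exact ratios. If flowers also exceed the other three organs, I'd call them the main site of expression among those sampled. That suggests greater floral flavonoid synthesis, although content itself needs chemical measurement.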